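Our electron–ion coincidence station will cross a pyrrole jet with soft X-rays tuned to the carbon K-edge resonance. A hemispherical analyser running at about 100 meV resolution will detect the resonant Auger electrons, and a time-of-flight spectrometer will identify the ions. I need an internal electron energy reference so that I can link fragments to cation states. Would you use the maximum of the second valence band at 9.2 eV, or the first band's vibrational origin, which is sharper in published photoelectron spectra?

Plan on trying the 9.2 eV maximum. The sharp origin in those spectra belongs to direct photoionisation. At your edge and resolution it can become unidentifiable, whereas the second band's profile is much less affected, and detecting the ions as well does nothing to change that. If you mistook a higher vibrational level for the origin, your electron energies would be too high and every fragment would be linked to too low a binding energy.

Before the long coincidence acquisitions, collect electron-only spectra at each working photon energy and several eV beneath the resonance. Use the slits and pass energy intended for coincidences throughout. Convert to binding energy with calibrated photon energies and superimpose the curves unshifted. Should the origin prove resolved and safely assignable, it remains valid, however weakened, and you should keep it.

Otherwise, verify that the second maximum is measurable in every curve and stays within your tolerance, allowing for both its shift and the reference value's precision. If it does, correct the electron energies by adding hν − BE_ref − KE_ref, using its direct binding energy and observed kinetic energy. If neither band serves, admit a calibrant gas at the same analyser settings.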